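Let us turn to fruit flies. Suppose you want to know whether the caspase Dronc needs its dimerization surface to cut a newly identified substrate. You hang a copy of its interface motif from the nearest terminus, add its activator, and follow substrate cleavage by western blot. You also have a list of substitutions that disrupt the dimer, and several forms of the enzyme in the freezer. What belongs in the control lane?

Many of you will want to put one of those substitutions in the tail. But think about why it breaks the dimer: both subunits carry the defect. Your tail meets a healthy surface, and it cannot diffuse away.

The fraction left open is 1/(1 + C/K), with C the effective tail concentration and K the dissociation constant without the tether. Imagine C is 10 millimolar. Weaken K from 10 micromolar to 1 millimolar, and only about a tenth is open. Your control lane could show no cleavage, and you would wrongly blame the fusion. Reaching for a stronger dimerizer may not help, because whatever favors the partner can favor its imitation.

So scramble the motif. Keep the residues and linker, and move the contacts out of register. Run equal concentrations of unfused, native-tail and scrambled enzymes with your actual form, activator and buffer, and repeat whenever those change. You want inhibition by the native tail and normal cleavage with the scramble. This reasoning comes from caspase-9 alone, so those lanes are your test in flies.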